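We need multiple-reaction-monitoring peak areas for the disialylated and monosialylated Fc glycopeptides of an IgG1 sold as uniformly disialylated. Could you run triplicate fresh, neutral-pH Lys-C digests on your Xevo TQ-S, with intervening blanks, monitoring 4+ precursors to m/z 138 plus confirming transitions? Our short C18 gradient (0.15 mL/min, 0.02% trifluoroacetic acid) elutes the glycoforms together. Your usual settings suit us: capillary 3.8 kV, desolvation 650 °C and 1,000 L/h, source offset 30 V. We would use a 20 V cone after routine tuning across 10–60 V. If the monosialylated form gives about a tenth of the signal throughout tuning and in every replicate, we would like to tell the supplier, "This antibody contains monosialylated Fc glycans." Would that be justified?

Your statement requires the monosialylated glycopeptide to exist before the sample enters the ion source. Fresh, neutral digests make sialic acid loss during preparation unlikely, and brief exposure to dilute TFA on the column should do little. Blanks cover carryover, and confirming transitions support the ion's identity. However, a disialylated glycopeptide that loses one sialic acid in the source gives the same precursor and fragments, and your gradient removes any distinction by retention time.

That leaves the cone series as your evidence against source loss. Collisional fragmentation should increase with cone voltage, so a steady tenth from 10 to 60 V argues against the cone causing it. But it says little about loss earlier in the spray. Throughout tuning, the capillary stays at 3.8 kV and the desolvation gas at 650 °C, with a fairly modest liquid flow. Sialyl bonds are sensitive to heat and acid, so some could break in the hot, evaporating, acidic droplets. That fraction could be independent of cone voltage and reproducible in every digest, just as you describe. I don't know that our settings cause such loss, but their being routine doesn't establish that they preserve this analyte.

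A real 10% impurity is also plausible, so we need to tell the two apart. Separating the glycoforms before ionization does that, because monosialylated material already in the digest will have its own retention time, whereas any made in the source will track the disialylated peak.

The proposed result alone would therefore not justify the statement. I would run your digests with a HILIC separation that resolves the two forms, using the same transitions. Write to the supplier only if a separately eluting monosialylated peak appears, and base any estimate on that peak's area.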